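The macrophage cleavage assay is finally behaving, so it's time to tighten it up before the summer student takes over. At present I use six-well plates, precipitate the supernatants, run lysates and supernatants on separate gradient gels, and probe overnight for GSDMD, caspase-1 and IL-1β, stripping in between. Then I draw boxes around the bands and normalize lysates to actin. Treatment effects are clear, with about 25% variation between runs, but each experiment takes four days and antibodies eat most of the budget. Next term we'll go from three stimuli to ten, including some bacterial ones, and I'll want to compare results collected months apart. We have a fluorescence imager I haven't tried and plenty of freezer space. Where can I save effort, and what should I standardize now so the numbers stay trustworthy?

The biggest saving is to screen all ten stimuli by LDH release and IL-1β ELISA in 96-well plates, then blot only the informative conditions. Neither assay proves GSDMD cleavage, so keep blots for that claim.

For those, move to 12-well plates and try the fluorescence imager. Two-color detection with primaries from different host species, plus a duplicate blot for the third target, eliminates stripping. Use 2–3 mL of antibody in a sealed pouch and reuse it only for pilots. If you only need total cleavage, lyse cells directly in a small volume of serum-free medium with concentrated sample buffer and skip precipitation. Compare old and new methods on one experiment first, keeping your current detection for any bands that become too faint.

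Your 25% variation is respectable. To compare across months, freeze single-use aliquots of a large LPS/nigericin reference sample from your own cells at −80°C and express results relative to it on every gel. Check linearity once, and replace actin with a total protein stain, loading equal cell equivalents because dying cells lose protein.

Bank cells, reserve serum, LPS and antibody lots, and fix seeding density, timing and box size. For bacteria, also fix growth phase and MOI, confirming the inoculum by plating. Mycobacteria can give two GSDMD bands near 30 kDa in THP-1 cells, and boxing both overstates the pore-forming fragment. Your system may differ, so check each bacterial stimulus once on a well-run 12% gel, and box only the band aligned with the reference. Include untreated and LPS/nigericin wells every run, and have the student reproduce one of your experiments before adding stimuli.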